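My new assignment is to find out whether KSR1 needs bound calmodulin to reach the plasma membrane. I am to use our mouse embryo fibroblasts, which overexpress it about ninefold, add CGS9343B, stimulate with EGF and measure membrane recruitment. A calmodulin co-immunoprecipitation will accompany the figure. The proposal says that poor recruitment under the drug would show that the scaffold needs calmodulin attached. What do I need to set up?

That inference assumes that the drug takes calmodulin off KSR1. In these cells it is EGF that removes it, almost completely and within about a minute. CGS9343B leaves resting binding as it is and prevents the removal. My stimulated, treated cells will therefore contain far more complex than the controls, and the proposal would have me argue backwards. I need baselines too, or retention will look like extra binding.

1. I will lyse and wash with 1 mM calcium. Using 1 mM EGTA would abolish binding and conceal the effect.
2. I will starve cells for 16 hours and sample at 0, 1, 5 and 10 minutes of 100 ng/ml EGF, precipitating KSR1 beside an IgG control.
3. I will include vehicle or 40 μM drug throughout starvation, then harvest each with and without 10 minutes of EGF. All four conditions go together, in at least three independent experiments. The difference survives hours of precipitation.
4. I will confirm that pretreatment does not alter viability, protein abundance or resting MEK and ERK binding.
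5. I will divide calmodulin by precipitated KSR1, scale resting vehicle to 1, and subtract each resting value from its stimulated partner. I expect about −1 with vehicle and about 0 with drug.
6. I will measure recruitment at five minutes, when the drug prevents it.

Retained calmodulin may keep KSR1 in the cytosol, but a partial upstream block or an off-target action could look the same. Before crediting calmodulin, I will blot the inputs for phosphorylated EGF receptor, where a fall would point upstream. If that is intact, a structurally unrelated antagonist is the first thing worth trying.

I will rewrite the proposal to treat the drug as a way of preserving the complex, and drop the claim that failed recruitment would show a need for bound calmodulin.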